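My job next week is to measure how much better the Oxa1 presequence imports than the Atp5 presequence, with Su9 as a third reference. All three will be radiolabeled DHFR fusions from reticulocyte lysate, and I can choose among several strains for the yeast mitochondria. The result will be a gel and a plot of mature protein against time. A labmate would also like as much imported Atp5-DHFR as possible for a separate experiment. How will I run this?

Above all, I must keep all three fusions untreated in their lysates. The familiar boost, ammonium sulfate precipitation followed by 8 M urea, lowers Oxa1 and Su9 import while raising Atp5 import. It would erase the very gap I am supposed to measure. The loss might reflect removal of lysate helpers or aggregation, but that is unresolved, and I can't assume that either half of the treatment is safe alone.

I'll choose mitochondria with Tom70 and Tom71, because Oxa1-DHFR imports less well without them while Atp5-DHFR is unaffected. Then I'll proceed in this order:

1. I'll save input samples and set up a control without membrane potential for each fusion.
2. I'll prewarm 50 µg of mitochondria per reaction for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH.
3. I'll add lysate last, at 1% by volume.
4. At 5 or 15 minutes, I'll dilute tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
5. I'll digest with 100 µg/ml proteinase K for 30 minutes on ice, then add 2 mM PMSF.
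6. I'll reisolate the mitochondria, run the gel and plot protected mature protein relative to input.

I should avoid making a diluted precursor mix in advance. At 100-fold dilution and 30°C without mitochondria, Oxa1-DHFR aggregates within ten minutes and imports much less well. If predilution is unavoidable, I'll include 30 mg/ml bovine serum albumin, which preserves its import. That is not an established rescue for urea-treated material.

My labmate wants yield, and Atp5-DHFR does gain from denaturation. I'll split one translation and compare equal treated and untreated inputs at their intended time and temperature, with the same controls. They get the denatured form if it gives more protected mature protein. My plot will use only untreated reactions.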